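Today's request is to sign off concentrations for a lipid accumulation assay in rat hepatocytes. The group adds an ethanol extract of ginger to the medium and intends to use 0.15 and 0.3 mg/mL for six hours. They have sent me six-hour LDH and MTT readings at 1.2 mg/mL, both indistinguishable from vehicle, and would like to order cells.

Nominal concentration need not track exposure once an ethanolic extract meets water. Precipitation might make 1.2 mg/mL look gentle while their lower doses puncture membranes, with MTT slow to register it. Support for that explanation is slim, so I want direct measurements.

I'll request six-hour LDH on seven doubling concentrations ending at 1.2, all with equal ethanol. My cutoff is 10% of the span between vehicle and lysed cells, and I'll approve only doses beneath the first breach. Alongside, I'll check whether centrifuging cell-free mixtures removes a growing share of absorbance as concentration rises.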